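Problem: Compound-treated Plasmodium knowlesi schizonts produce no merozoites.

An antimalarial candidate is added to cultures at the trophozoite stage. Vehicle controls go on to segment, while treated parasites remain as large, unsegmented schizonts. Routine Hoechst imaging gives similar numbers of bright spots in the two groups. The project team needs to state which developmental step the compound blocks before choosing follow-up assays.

Possible cause: The block may involve the final nuclear division, even with a normal spot count. That division occurs alongside segmentation, after chromosome sets have moved apart within a closed envelope. Two sets in one nucleus can look just like two nuclei under a DNA dye, at any magnification.

Action: Obtain separate counts of Giemsa nuclei and Hoechst foci from each culture.

1. Prepare Giemsa thin films at two-hour intervals, continuing beyond control maturation to catch delayed development. Record nuclear bodies and the presence of merozoites independently.
2. Alongside a late film, incubate a sample with Hoechst 33342 at 37°C for ten minutes. Record the spots as foci.
3. Measure schizont DNA by flow cytometry, examining both the Hoechst histogram and its mean.
4. Apply one set of bins to both counts. Choose the highest from mature vehicle controls, so that parasites generally need the final division to enter it. Do not borrow a cutoff from another species.
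5. Start with 100 schizonts for each stain and treatment, in each of three independent experiments, and compare treated with vehicle within each stain.

Interpretation:

| DNA content | Hoechst foci | Giemsa nuclei | Suggested block |
|---|---|---|---|
| Normal | Many | Few | Final nuclear division |
| Normal | Normal | Normal | Segmentation only |
| Normal | Few | Few | Chromosome segregation |
| Low | Few | Few | Before replication finishes |

Hoechst alone cannot reliably separate the first two rows. Loss of just the last division should leave up to about two foci for each Giemsa nucleus.

If the controls disagree: Fully segmented schizonts have one genome per nucleus, so their two counts should roughly match. Review the scoring before interpreting treated samples.

Limits: Support for this approach is slim and comes from a rodent parasite. Giemsa may also undercount crowded nuclei. Give the team both distributions with a provisional assignment, and confirm it with an envelope marker or electron microscopy.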